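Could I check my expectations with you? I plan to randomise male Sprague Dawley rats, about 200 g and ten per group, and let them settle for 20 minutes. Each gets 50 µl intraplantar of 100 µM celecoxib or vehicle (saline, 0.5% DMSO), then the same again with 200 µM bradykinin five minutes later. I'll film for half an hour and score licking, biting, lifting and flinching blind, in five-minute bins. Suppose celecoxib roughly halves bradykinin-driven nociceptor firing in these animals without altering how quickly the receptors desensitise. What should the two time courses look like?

Each paw receives 10 nmol of bradykinin, enough to excite nociceptors promptly through B2 receptors. The response is self-limiting because the receptors desensitise and tissue peptidases destroy the peptide. If celecoxib halves firing without changing desensitisation, and there is no obvious reason for it to alter peptide clearance, it should mainly change the height of the curve.

One concern is that two needle insertions, 100 µl of total fluid and the DMSO could provoke licking themselves. To obscure the drug effect, that behaviour would have to rival the bradykinin response. Saline injections usually cause only brief attention to the paw, 0.5% DMSO is minimally irritating, and both groups receive the same injections. This should add a small shared background in the first bin, slightly diluting the percentage inhibition without creating a group difference.

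A second concern is that behaviour need not be proportional to firing. A ceiling could hide the reduction if treated rats still responded almost continuously, but that is unlikely across whole five-minute bins at this dose. A threshold is more relevant near the end, when the weaker input may stop evoking visible behaviour a little sooner. That would not imply faster desensitisation.

The two time courses should therefore have a similar shape, with the celecoxib curve lower. Both should rise promptly, peak within the first five to ten minutes and decline towards baseline by roughly 20 to 30 minutes. The absolute gap should be greatest around the peak and narrow as both responses fade, with no delayed peak or late rebound expected. Total nocifensive behaviour should be clearly reduced, with about half the vehicle score a reasonable rough expectation.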